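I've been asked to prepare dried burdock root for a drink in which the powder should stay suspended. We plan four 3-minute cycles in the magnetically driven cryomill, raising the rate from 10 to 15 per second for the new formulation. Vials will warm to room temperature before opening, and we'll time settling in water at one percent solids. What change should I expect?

Condensation could cake cold powder, but warming the vials closed deals with that.

What bothers me is the assumption that more input buys more effect. Past some point, extra input often feeds a competing process. Certain polymers soften at a lower temperature when given surplus crosslinker, probably because the linker curls into rings instead of joining chains.

Here the surplus would be impact rate. Counting blows predicts finer powder and slower settling, but dried root can actually double in diameter between 10 and 15 per second. Shortened strokes might explain it, though nobody has shown that. The evidence is from one root in one mill, so I tentatively expect faster settling, and a drink made worse by the upgrade.

Since an intermediate rate can grind finest, and extra minutes don't rescue an excessive one, I'll settle the rate first. I'll run 8, 10, 12 and 15 at equal load and duration, measuring both particle size and settling. After confirming the best on separate loads, I'll try cycles of two to five minutes and keep the shortest that does as well.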